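A signal that tops out early can look normal after much of the underlying activity is lost. In conditional knockout mice, a brain region may stain almost normally for a receptor's RNA although many neurons lack its currents. The color reaction is nonlinear, and positive cells probably hide their negative neighbors.

Similarly, a bacterial reporter designed to dim when protein secretion is blocked can stay bright when secretion is modestly reduced. Its feedback probably needs a severe block. Both readouts are flat across the range of interest.

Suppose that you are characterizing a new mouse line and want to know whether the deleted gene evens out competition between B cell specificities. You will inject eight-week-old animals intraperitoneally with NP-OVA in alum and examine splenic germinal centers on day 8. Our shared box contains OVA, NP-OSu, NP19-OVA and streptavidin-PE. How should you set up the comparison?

This assay also has a flat range, within which losing a control mechanism changes little. NP dominance stands where the stain and reporter stood. From about 17 NP per OVA upward, it is so complete that mutants can pass as normal, even in mixed chimeras. Direct measurement rescues the other two assays, but here you must first restore the competition:

1. Couple NP-OSu to OVA overnight at molar ratios near 1:1, 5:1 and 10:1, then dialyze. Aim for about 3 and 9 NP per OVA.
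2. Pilot 100 µg doses in wild-type mice. Keep two conjugates with opposite dominance and measurable minorities.
3. Immunize both genotypes with each, and stain for NP and OVA binders.
4. Divide the normally dominant frequency by the subdominant one. Attribute restraint to the gene only if its loss raises this ratio with both conjugates.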